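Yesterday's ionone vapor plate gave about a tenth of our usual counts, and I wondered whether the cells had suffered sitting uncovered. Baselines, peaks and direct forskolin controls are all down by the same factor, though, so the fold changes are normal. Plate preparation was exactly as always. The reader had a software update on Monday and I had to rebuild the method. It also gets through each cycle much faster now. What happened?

The rebuilt method almost certainly has a shorter integration time, perhaps 0.1 second per well where you used to have 1 second. That would explain both the tenfold drop and the faster cycles. Your cells look fine, since drying or damage would be unlikely to scale baselines, peaks and forskolin responses so evenly.

1. Open a data file from before Monday and compare its settings with the new method. Look for integration time, which may be called measurement time or measurement interval time. If the settings weren't saved, the old timestamps divided among the wells read will give you a rough figure.
2. Restore the old value, or start with 1 second. To confirm, read a few loaded wells at a steady baseline with both settings, back to back. The counts should differ about tenfold.
3. If the integration time already matches, check the gain, emission filter or attenuator, aperture and read height. Check also whether the export changed between counts per second and raw counts. These can all scale the signal, though you would need another reason for the speed, such as a missing delay or shaking step.
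4. Check the cycle interval and total duration. If the method runs for a fixed number of cycles, it may now finish before the vapor response peaks.

If every setting matches and counts are still low, send the manufacturer one old and one new file and ask whether the update changed the scaling.

Yesterday's plate should be usable as fold changes, provided the baselines were well above blank wells and the traces reached their peaks. Subtract the blank before normalizing and expect a little more noise, which you can reduce by averaging adjacent reads. Plot against elapsed time, especially if you calculate areas under the curve, and don't pool the raw counts with earlier runs.

Once the method is right, export a copy and keep a screenshot of the settings for the next update.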